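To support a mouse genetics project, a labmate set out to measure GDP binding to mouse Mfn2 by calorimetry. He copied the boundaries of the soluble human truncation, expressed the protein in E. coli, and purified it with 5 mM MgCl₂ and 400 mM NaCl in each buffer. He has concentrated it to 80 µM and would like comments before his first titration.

His sites may already be occupied. Human MFN2 prepared this way keeps host nucleotide and is mainly dimeric, so a titration undercounts its sites. The mouse protein may behave likewise, but the evidence is human only, so he should first denature some and look for nucleotide by HPLC. If it is present, he should repurify with no magnesium, using 1 M NaCl from lysis through Ni-NTA and 800 mM during dialysis. MgCl₂ and KCl should wait until gel filtration. He can titrate once the product proves empty, monomeric and stable.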